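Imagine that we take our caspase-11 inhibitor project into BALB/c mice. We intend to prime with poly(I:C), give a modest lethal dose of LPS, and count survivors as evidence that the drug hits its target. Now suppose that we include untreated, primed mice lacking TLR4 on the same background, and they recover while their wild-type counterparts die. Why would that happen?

It would mean that death at your dose depends on TLR4. We know this happens in C57BL/6 mice, where primed TLR4 knockouts are protected below about 25 mg/kg LPS in PBS. The reason is unsettled. Perhaps death needs TLR4 signaling alongside caspase-11, or perhaps priming falls short and TLR4 finishes inducing the enzyme. Your recovering mice would not distinguish those ideas.

Either way, a drug that merely blocked TLR4 could look like the inhibitor you hoped for.

That threshold belongs to one C57BL/6 colony and one priming schedule, so in BALB/c you must find your own. Prime small, matched wild-type and *Tlr4*−/− groups and begin at 25 mg/kg in PBS. Follow them past two days, with humane endpoints, and step up the dose if the knockouts recover. You want both groups to succumb while *Casp11*−/− mice fare better than wild type. If no dose does that, survival cannot isolate caspase-11. Once a dose qualifies, test your drug there, and budget for partial rescue, taking the C57BL/6 figure of about a quarter of caspase-11 knockouts surviving as your starting estimate.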